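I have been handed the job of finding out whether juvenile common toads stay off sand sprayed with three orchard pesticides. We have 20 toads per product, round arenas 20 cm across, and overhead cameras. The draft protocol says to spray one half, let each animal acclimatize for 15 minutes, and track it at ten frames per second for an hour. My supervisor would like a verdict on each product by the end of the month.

The hour is what I must change. A toad can spend all of it where I put it down, and avoidance may depend on where it eventually rests. I could get about 50% for a product whose full-day occupancy is a quarter or less. Extra frames or toads would only describe that opening hour more precisely, and its confidence interval would not limit what happens later.

I will record for about 24 hours, using infrared during darkness. To keep the work manageable, I will score one position every 15 minutes. That should shift the mean by only about a percentage point, though borderline effects can lose significance, so I will keep the video.

After excluding a central strip 2.5 cm wide, I will calculate 100 × treated time / (treated time + clean time) for every animal. Each product gets a Wilcoxon signed-rank test against 50%, with the false discovery rate controlled across the three. Twenty toads is reasonable, but individuals differ enough that any trend deserves a follow-up.

Nobody knows the shortest adequate duration, and the delay could reflect time of day as well as time in the arena. I will therefore plot hourly and cumulative occupancy, check that the toads entered both halves, and extend the runs if the estimate has not levelled off.

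Where the video can be tracked, I will also divide distance moved on each side by time spent there. More movement per hour on sprayed sand would fit a reluctance to rest on it, without proving that independently.

My verdicts will apply to freshly sprayed sand, since avoidance may be weaker on orchard soil. If any product gets only a short run and shows nothing, I will list it as unresolved.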